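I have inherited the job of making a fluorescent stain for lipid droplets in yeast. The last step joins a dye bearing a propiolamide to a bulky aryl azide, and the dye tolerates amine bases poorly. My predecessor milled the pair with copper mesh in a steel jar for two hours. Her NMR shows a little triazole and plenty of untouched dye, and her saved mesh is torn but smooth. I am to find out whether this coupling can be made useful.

Spectra like hers can arise when a slow, hindered pair gets little active copper and little time. The catalyst is Cu(I), and breaking up metal does not necessarily supply much of it. I can see why she added no reductant, since the metal has to be oxidized to get there. Still, sodium ascorbate can help mesh considerably, perhaps by releasing Cu(I) from surface oxides and keeping it reduced. That explanation is unproven, but ascorbate plus 6–8 h of milling could raise her yield severalfold. Those are my two main changes.

First I will check the azide's thermal and impact stability and make sure no sodium azide remains, because that forms explosive products with copper or dichloromethane. I will rinse fresh mesh with 1 M HCl, water and acetone, dry it and cut it into 5 mm squares.

Into a 1.5 mL steel jar with five 3 mm balls will go 0.025 mmol of dye, 0.0375 mmol of azide and 5.0 mg of sodium ascorbate, which is one equivalent. The mesh should weigh eight times as much as the dye. I will total the solids, mesh included, and add 0.23 µL of dichloromethane per milligram. A second jar gets everything except ascorbate.

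Both will run at 30 Hz. At 3, 6 and 8 h I will measure conversion by NMR against an internal standard, carrying on if it is still climbing. I will also look for etched wires, though these are only a qualitative sign of activation. Then I will rinse out with dichloromethane, wash with 1 M HCl, water and brine, and run a column, having first tested the dye's acid tolerance.

The support for this recipe is narrow, and my dye may behave differently. My paired jars will tell me whether it carries over.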